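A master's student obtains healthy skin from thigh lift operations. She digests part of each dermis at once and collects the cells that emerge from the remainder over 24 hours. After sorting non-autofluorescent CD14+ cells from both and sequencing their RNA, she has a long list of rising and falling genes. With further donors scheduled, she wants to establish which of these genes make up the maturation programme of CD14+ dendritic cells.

Her mature cells had to leave the tissue by themselves, whereas her immature cells were released regardless of their ability to move.

**Question 1. Why does that matter for her list?**

Her digest gate contains two subsets that differ in hundreds of genes. The CD1c+ dendritic cells can emigrate, but the CD1c− macrophages have little CCR7 and stay. She has compared both subsets with just one, so macrophage genes seem repressed. Meanwhile, a constant dendritic-specific transcript seems induced by about 1/(1 − f), where f is the macrophage share of digest RNA. A half share would make it look twice as abundant.

**Question 2. How should she sort the next samples?**

The essential change is to take **CD14+CD1c+ cells from both preparations**. After using a collagenase shown to spare her markers, she should gate live singlets that are CD45+HLA-DR+CD3−CD19−, exclude autofluorescent macrophages and XCR1+ cDC1, and display CD14 against CD1c. The CD14−CD1c+ events are cDC2 and are left out. Fluorescence-minus-one controls for each preparation set the boundaries, with dim cells included because CD1c fades a little in culture. She should trial the yield of the rare double positives and bank the digest's CD14+CD1c− cells as a macrophage reference.

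**Question 3. What would justify trusting the new list?**

The split rests on little evidence and is not seen consistently across labs, so she must test it. Digesting the remaining dermis should recover CD14+CD1c− cells that are scarce among emigrants. Culturing each fresh subset for a day should show that negatives do not acquire CD1c.

Fresh targets should show high CLEC5A, no surface DC-SIGN and less Siglec-1 than macrophages. CD80 and CD86 should confirm maturation, even if surface CD83 stays negative. These markers serve only as checks, because gating on changing markers would bias the comparison. Falling genes that resemble her macrophage reference point to contamination.

Finally, digestion can itself start maturation, culture has other effects that matched gates cannot remove, and inflamed skin may behave differently.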